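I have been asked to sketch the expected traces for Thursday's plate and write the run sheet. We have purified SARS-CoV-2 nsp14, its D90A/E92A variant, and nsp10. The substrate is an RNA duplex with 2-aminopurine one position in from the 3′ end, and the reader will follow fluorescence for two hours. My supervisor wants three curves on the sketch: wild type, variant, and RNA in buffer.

Wild type should plateau quickly, and the blank should stay flat. I am tempted to draw the variant flat too, since it lacks both motif I carboxylates, but its inactivity is disputed. With nsp10 it may lag and then climb slowly, although it can also look dead by FRET or gel. Nobody knows why, so I will sketch both possibilities and run a pilot.

My reporter needs two excisions, so a short read could catch only the lag. I will read well past the wild-type plateau, using 10 µM RNA, 0.1 µM nsp14, 1 µM nsp10 and 2 mM magnesium at 30°C, with excitation at 310 nm and emission at 380 nm. Enzyme-free RNA defines zero.

Most importantly, I need more wells. Each separately purified protein, including the variant, gets assayed alone and then mixed at matched concentrations. A rise only on mixing supports intrinsic catalysis, though wild-type carryover remains possible. A comparable rise from one component suggests contaminating RNase.

I will check the same preparation on a gel and report activity as detected or not detected, with my conditions and detection limit.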